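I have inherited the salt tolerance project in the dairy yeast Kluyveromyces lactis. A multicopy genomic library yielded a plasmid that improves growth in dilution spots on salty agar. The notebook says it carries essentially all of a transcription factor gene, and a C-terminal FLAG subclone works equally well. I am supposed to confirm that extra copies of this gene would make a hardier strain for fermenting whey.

Above all, I need to test the complete, untagged gene, with its native promoter and 3′ UTR, in the same vector. I'll spot it alongside both existing plasmids and empty vector on one plate.

"Essentially all" could mean that the stop codon is missing, so I'll also sequence both junctions and translate across them. A vector-encoded tail and FLAG would each change the protein's end, and that shared change could explain their agreement. I can credit extra normal protein only if the untagged gene gives similar tolerance.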